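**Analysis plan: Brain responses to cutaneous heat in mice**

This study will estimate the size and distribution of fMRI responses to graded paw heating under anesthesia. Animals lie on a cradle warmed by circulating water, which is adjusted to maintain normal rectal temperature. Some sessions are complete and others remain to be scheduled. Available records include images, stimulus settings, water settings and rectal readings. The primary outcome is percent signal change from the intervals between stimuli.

The primary contrast assumes that those intervals are free of noxious input. Rectal readings cannot establish this. Heat escapes over most of the body but is replaced through a small contact, which can reach 44–47 °C while dorsal skin remains around 35 °C. Because nociceptors begin responding at roughly 40–42 °C, the hottest contact site will be our main quality criterion.

1. **Calibration.** We will check thin fiber-optic probes against a reference outside and inside the magnet, where some read several degrees low.
2. **Mapping.** Using the original cradle, coil and water settings, we will position a mouse in the bore and let rectal temperature stabilize. We will measure the interface directly above the pipes, at mid-trunk and at the front, plus back, scalp and air. Sites will never be averaged together.
3. **Correction.** Contact above about 39 °C will trigger a reduction in heat loss so that the floor can run cooler. Our preferred design suspends the animal on a grid in air near 36 °C, with independent floor and shell heating. Cooling the water alone would cause hypothermia.
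4. **Acceptance.** Rectal, dorsal and ventral temperatures must then remain within about 0.5 °C of target.
5. **Modeling.** Responses will be modeled against temperature measured at the paw, reported alongside trunk temperatures. Sessions with different warming arrangements will be analyzed separately.
6. **Missing measurements.** If the original setup cannot be reproduced, we will state that skin temperature was unmeasured. We will note that comparable cradles give about 35 °C dorsally and ventral hot spots of 40–47 °C, with conventional designs highest, and acknowledge possible suppression through diffuse noxious inhibitory control.

These expected ranges rest on limited evidence and vary strongly with equipment. Interface readings may also exceed temperatures at receptor depth. We will claim an effect of warming on fMRI responses only if a direct comparison supports it.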